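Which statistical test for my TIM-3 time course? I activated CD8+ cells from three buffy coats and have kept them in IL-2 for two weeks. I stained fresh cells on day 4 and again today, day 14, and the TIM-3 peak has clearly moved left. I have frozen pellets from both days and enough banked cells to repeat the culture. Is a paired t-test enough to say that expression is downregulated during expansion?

Best answer: Compare total protein with your surface signal before choosing a test. Lyse those pellets whole and immunoblot for TIM-3. Your antibody only reached the outside of the cells, and by two weeks much of the protein can sit inside. The peak can move left even though the cells have gained TIM-3.

On the repeat, divide each harvest between two tubes after staining with anti-CD8 and a fixable viability dye. Give both saturating anti-TIM-3 for 30 minutes on ice. Wash, fix in 2% paraformaldehyde for 15 minutes, wash again, and try five minutes in 0.1% Triton. Block with serum, restain just one tube for 30 minutes, and wash twice. Titrate that second stain on unstimulated Jurkat cells, because fluorescence-minus-one controls miss nonspecific binding.

Subtract matched backgrounds and plot two fold changes per donor, one for surface and one for the restained, total tube. Write "downregulated" only if total falls too. The evidence for internal storage is narrow and this flow adaptation needs validating, so make sure it agrees with your blot.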